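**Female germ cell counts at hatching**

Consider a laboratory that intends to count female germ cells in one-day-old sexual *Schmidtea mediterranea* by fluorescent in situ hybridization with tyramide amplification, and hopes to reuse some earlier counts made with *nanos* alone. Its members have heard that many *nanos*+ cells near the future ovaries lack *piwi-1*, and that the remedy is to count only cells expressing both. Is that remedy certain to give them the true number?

It is the best starting point, though it falls short of a guarantee. The discrepancy itself is firm. About 60% of anteroventral *nanos*+ cells in these hatchlings lack detectable *piwi-1*, so the single-marker count is roughly 2.5 times the double-positive count. The same cells lack the germline marker *klf4l*. On balance they appear to fall outside the germline, perhaps as brain neurons or nonspecific signal, but any that are early germ cells with very faint *piwi-1* would be wrongly excluded. The following procedure keeps the data useful in either event.

1. Stain several one-day-old hatchlings for both *nanos* and *piwi-1*.
2. Inspect neoblasts at the same depth as the cells to be counted. They must show clear *piwi-1*, or poor staining could pass for absence.
3. Acquire confocal stacks and score each channel on its own. Calculate the coexpressing fraction as anteroventral double positives divided by all anteroventral *nanos*+ cells.
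4. If many cells lack *piwi-1*, count the double positives and report the *nanos*-only cells separately as unidentified. This step has the largest effect on the result.
5. Where the identity of the extra cells matters, add a pan-neuronal marker and a second *nanos* probe that does not overlap the first.

Do not try to gain certainty by substituting *klf4l* or demanding it as a third marker. It fails to label nearly half of the female double positives in hatchlings.

Earlier female counts can be tentatively converted as follows:

Estimated double positives = *nanos* count × coexpressing fraction.

Staining sensitivity may influence the fraction, so measure it at the age and with the protocol used for those counts. Dorsolateral hatchling counts need no conversion, because the *nanos*+ cells of the future testes also express *piwi-1*.

The laboratory should adopt the two-probe stain, publish both tallies, and label any converted counts as estimates.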